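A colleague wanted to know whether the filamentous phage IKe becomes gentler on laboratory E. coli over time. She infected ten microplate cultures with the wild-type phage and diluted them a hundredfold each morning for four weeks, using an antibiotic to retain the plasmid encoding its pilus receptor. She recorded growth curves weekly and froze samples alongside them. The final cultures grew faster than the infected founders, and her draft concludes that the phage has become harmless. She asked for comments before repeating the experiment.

The conclusion requires evidence that IKe is still there. A non-integrating phage without a selected marker can vanish from most passaged populations, probably because some daughter cells inherit no copies. The antibiotic preserves only the receptor plasmid. Even an infection that speeds growth can be lost, and the cultures may go on growing quickly afterward.

She should first test the final populations and revived archives. This means filtering out the cells and placing 2 µl of each filtrate on 0.7% top agar containing the susceptible ancestor. A zone of inhibited growth indicates phage production, although it cannot give the proportion of infected cells. Negative populations need PCR for phage genes to detect defective or integrated remnants.

For the repeat, the most important change is to provide new hosts daily. She should grow an overnight culture of the uninfected ancestor from the freezer for each transfer, in the experimental medium, and dilute it 1:100. Each new well then receives 2 µl of that dilution, 2 µl of yesterday's whole culture and 196 µl of medium. The ancestral share is A/(A + E), with A the added cells and E the transferred cells, both counted as volume times density. It is about 1% at equal densities, and she should correct the dilution if they differ.

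That amount is borrowed from M13, for which the minimum is itself unknown. She should try several shares, including none, and keep the smallest that maintains IKe. Uninfected controls need identical additions to match the gene flow. She should also report that the additions allow horizontal transmission, which may affect how virulence evolves.

She should spot every population, controls included, at each fifth passage and at the finish. Finally, she should infect the ancestor with evolved phage and measure its growth, because a phage tolerated by its own hosts may still be harmful.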